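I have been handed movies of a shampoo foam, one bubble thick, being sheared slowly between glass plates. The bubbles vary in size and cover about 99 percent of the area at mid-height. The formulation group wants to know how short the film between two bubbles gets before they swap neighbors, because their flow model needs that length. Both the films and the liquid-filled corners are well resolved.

First I should track many shrinking films and take the length where rapid collapse begins as my threshold. Calculating when the corners touch could set it much too low. In dense, confined emulsions, contacts can snap shut with about one corner width of flat length remaining, even without adhesion and under slow shear. That evidence comes from one emulsion system, so for foam it is only my starting guess. I'll vary frame rate and shear rate, report the separation between corner centers at onset, and check that the model then yields where the foam does.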